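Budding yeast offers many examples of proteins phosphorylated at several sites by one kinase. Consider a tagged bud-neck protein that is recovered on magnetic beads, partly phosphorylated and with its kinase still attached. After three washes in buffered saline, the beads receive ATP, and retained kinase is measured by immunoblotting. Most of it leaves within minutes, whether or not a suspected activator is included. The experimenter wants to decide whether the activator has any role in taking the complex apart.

Before judging the activator, put ADP back into the kinase. Each phosphate transfer leaves ADP in the active site, and its departure can be the slow step that a regulator accelerates. Nucleotide-free washes can remove it without separating the proteins. ATP then enters unhindered, and the activator appears to do nothing.

Exchange the beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂. Incubate half with 10 µM ADP and half without nucleotide. Find the loading time by extending it until release by ATP alone stops decreasing, and never wash loaded beads in nucleotide-free buffer.

Divide each half among buffer, 100 µM ATP, activator, and ATP plus activator. If several regulators are proposed, also test them singly. A reaction with nonhydrolyzable AMP-PNP in place of ATP shows whether nucleotide binding suffices. Free ADP competes with ATP, so titrate their ratio for this kinase and then hold it constant across loaded reactions. Sample from zero to 15 minutes at 16 °C, since warmer, longer incubations can change which additions seem necessary.

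Divide retained kinase by bead-bound substrate, normalize to time zero, and fit F(t) = P + (1 − P)exp(−kt). Here k is the release rate constant and P is the resistant fraction. In unloaded beads, a quick drop to a plateau suggests a mixture of empty and ADP-bound kinase, with 1 − P roughly the empty share. The telling result is that loading shrinks this drop and adding the activator with ATP restores release.

Support for this approach comes from bead assays on a single complex, so it may not transfer to yeast. A positive result shows that the activator promotes ATP-dependent disassembly of the ADP-loaded complex, while faster exchange must be established by measuring ADP dissociation. Expect little benefit if ADP departure is not rate-limiting. If loading changes nothing, turn to missing partners, membranes or phosphatases.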